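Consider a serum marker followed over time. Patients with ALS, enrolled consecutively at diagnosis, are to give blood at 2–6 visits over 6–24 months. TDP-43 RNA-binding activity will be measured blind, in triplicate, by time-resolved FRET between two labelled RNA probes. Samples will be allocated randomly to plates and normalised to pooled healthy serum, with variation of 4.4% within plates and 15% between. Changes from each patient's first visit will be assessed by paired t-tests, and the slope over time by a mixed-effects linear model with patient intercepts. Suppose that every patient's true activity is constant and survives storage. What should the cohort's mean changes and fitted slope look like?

If true activity is constant and storage does nothing, I am left with measurement error, and a systematic trend requires that error to be related to visit time. Combining 4.4% and 15% gives roughly 16% per reading, or less if triplicates and the pooled serum remove some of it. Plate effects could mimic progression if early and late visits were run separately, but random allocation prevents that alignment.

I do wonder about subtracting the same noisy first visit from everything. A patient whose first reading is high will seem to fall at every later visit. However, another is just as likely to start low, and patients are enrolled consecutively, without selection on the marker, so these errors average towards zero. They make the paired comparisons correlated, which means that several visits may lean the same way by chance, but each test remains valid. The mixed model, fitted to the measured values with patient intercepts, doesn't treat the first reading as an exact reference anyway.

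A small bias would appear if I averaged each patient's percentage change, since a noisy denominator raises the mean ratio by about the squared coefficient of variation, roughly 2% here. It wouldn't grow with follow-up, and ordinary differences or log ratios avoid it.

So I expect mean changes scattered around zero and a fitted slope near zero, with significant results at about the nominal false-positive rate. Individual changes between plates could have a standard deviation of roughly 22%, which for an illustrative 50 patients gives a standard error near 3% on the mean change. Later visits with fewer patients will wander more, but with no preferred direction.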